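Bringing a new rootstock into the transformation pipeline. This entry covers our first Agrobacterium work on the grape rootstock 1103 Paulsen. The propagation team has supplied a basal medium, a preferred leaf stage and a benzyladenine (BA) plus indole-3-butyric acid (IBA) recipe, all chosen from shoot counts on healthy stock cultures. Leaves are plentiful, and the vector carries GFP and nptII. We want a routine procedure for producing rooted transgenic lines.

1. Retain the basal medium and leaf stage, but choose the hormones again using inoculated explants under selection. A recipe that excels on healthy leaves may produce no transgenic shoots.
2. Test both indole-3-acetic acid (IAA) and IBA, because changing the auxin can succeed where changing its amount fails. Cross each at 0.1–0.5 mg/L, in steps of 0.1, with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. The useful window may be narrow. BA at 2.5 with IAA at 0.4 is a lead, though weakly supported and from another genotype.
3. Allow 150 explants per combination, across four or more plates and several infections. This gives about a 95% chance of seeing a shoot at a 2% rate.
4. Maintain each combination from preculture until shoots form, since reverting to the propagation team's recipe leaves the decisive stage untested.
5. After co-cultivation, wash with timentin and subculture fortnightly on 150 mg/L timentin and 50 mg/L kanamycin. Check that uninoculated leaves are suppressed.
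6. Choose by independent fluorescent shoots per inoculated explant, because glowing callus may never regenerate. Repeat the winner, and confirm rooted lines molecularly before adopting it.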